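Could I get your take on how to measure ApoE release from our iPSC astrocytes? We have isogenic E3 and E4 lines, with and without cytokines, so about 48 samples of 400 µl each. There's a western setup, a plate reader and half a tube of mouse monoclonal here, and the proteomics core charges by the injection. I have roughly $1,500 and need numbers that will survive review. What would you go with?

I'd use a human ApoE sandwich ELISA. Two plates will cover 48 samples in duplicate with standards, typically for $1,000 to $1,400. A matched antibody pair, such as Mabtech's, costs less per plate and leaves more room for a pilot if you don't mind coating your own.

1. Confirm that the assay detects E3 and E4 equally, ideally with recombinant proteins, since reviewers will ask.
2. Collect for a fixed 24 to 48 hours in serum-free medium, spin out debris and freeze aliquots in low-binding tubes.
3. Pilot pooled samples at 1:2, 1:10 and 1:50. Check dilution linearity, spike recovery (80 to 120%) and an unconditioned medium blank.
4. Balance genotypes and treatments across plates, with the same pooled control on each.
5. Normalise to cell count or protein, and check viability, because cytokines can change both. Measure LDH on fresh medium.
6. Use at least three independent differentiations as your replicates, and test the interaction between genotype and cytokines.

Keep the monoclonal for a confirmatory western on representative samples, after checking that it isn't isoform-selective. Including lysates will help separate reduced production from retention. If the clone is WUE-4, it can under-read sialylated ApoE on blots. Whether that skews your astrocyte comparisons is uncertain, so run neuraminidase and mock digests side by side, and use the digested signals if they differ.

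Targeted MS is better if the ELISA shows isoform bias, but 48 injections plus setup could exceed your budget. Get a quote for 8 to 12 samples, using peptides shared by E3 and E4.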